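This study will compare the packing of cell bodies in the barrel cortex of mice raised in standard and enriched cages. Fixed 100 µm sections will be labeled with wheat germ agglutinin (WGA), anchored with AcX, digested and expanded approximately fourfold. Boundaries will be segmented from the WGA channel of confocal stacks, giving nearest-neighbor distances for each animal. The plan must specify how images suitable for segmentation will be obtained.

Each expanded image records only the label that remains in the gel, spread through 64 times the original volume. With standard anchoring, WGA signal is poorly retained, so staining intensity before gelation will not serve as our quality criterion. Streptavidin anchoring yields brighter images, but laboratories report differing results, and we will verify the loss and the gain before segmenting study samples.

Three adjacent sections will be imaged with identical settings. Section A will receive our usual fluorescent WGA. Section B will be mildly permeabilized and receive biotinylated WGA (16.7 µg/mL), then streptavidin acrylamide (20 µg/mL), each for 20 hours at room temperature with washing afterward. Free biotin will be excluded. Following AcX, gelation, digestion and washing, it will receive ATTO643 biotin (6 µg/mL) overnight, then be washed and expanded. Section C will follow B without WGA, to show endogenous biotin and nonspecific binding.

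We will inspect boundary signal throughout the depth. If A shows the boundaries, we will retain it. If A and B are both dim, we will investigate staining and penetration before gelation. If A is dim and B clearly exceeds A and C, both housing groups will be prepared as B.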